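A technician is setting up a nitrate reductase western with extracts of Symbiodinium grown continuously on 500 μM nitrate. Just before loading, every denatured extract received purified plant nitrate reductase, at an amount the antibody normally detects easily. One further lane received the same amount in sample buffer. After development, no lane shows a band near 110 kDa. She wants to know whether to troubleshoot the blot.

Within the linear range, the background-corrected signal can be written as S = k(aE + P). Here E is the algal enzyme loaded, a is its relative recognition by the antibody, P is the intact plant enzyme added, and k is the efficiency of transfer and detection.

When P is zero, a blank can arise from small E even though k is normal. This is common in Symbiodiniaceae growing steadily on nitrate, and the remedy is to deplete nitrogen, restore nitrate in the light and harvest within hours.

Here, however, every lane received plant enzyme. Since E cannot be negative, S must be at least kP, which should be plainly visible regardless of how the algae grew. The lane without extract is also blank. Either k has collapsed or the standard has deteriorated, and both are technical faults.

She should therefore troubleshoot as usual. She can stain the membrane to check transfer, verify the primary and secondary antibodies, test the substrate and rerun with a fresh aliquot of standard. Changing the cultures would not repair this failure.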